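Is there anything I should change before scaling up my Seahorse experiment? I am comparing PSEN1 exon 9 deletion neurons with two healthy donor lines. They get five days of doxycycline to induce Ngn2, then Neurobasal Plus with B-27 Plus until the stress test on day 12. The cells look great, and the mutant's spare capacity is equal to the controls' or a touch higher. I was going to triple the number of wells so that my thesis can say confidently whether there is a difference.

Change the supplement before adding wells. You are using an antioxidant-rich medium, in which presenilin mutants can look just as you describe. More replicates will not uncover a deficit that the medium is suppressing. Base your main comparison on B-27 minus antioxidants, starting on day 5, controls included.

Also add a day-20 plate. With plain Ngn2 you may have to wait that long even in the new medium, while co-expressing miR-9/9* and miR-124 can reveal the drop by day 12.

1. Induce for five days as you do now. If you adopt the microRNAs, leave out Bcl-xL, because it could blunt stress responses too.

2. Stop doxycycline and switch to Neurobasal Plus with B-27 minus antioxidants (2%), CultureOne (1%), GlutaMAX (1%), BDNF and GDNF (20 ng/mL each), ascorbic acid (200 µM), dibutyryl-cAMP (300 µM) and laminin-511 E8 (0.5 µg/mL). The ascorbate is intentional, so don't call this antioxidant-free.

3. Change the medium every three days. Give some wells of each line complete B-27 instead, keeping everything else identical.

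4. On days 12 and 20, assay with glucose (10 mM), pyruvate (1 mM) and glutamine (2 mM). You don't need low glucose.

5. Inject oligomycin (1 µM), followed by FCCP (titrate around 0.5 µM), followed by rotenone and antimycin A (0.5 µM).

6. Subtract the closing rate from your FCCP and last baseline readings, then divide the corrected FCCP value by the corrected baseline. That is your spare capacity.

7. Use nuclear counts and maturation staining to make sure the mutants aren't just dying or developing late, and back up the result with the percentage of CellROX-positive neurons. If your healthy lines decline, give all lines the same shorter withdrawal.

This hasn't worked in everyone's hands, and the antioxidant explanation is unproven, so try both media at small scale and size the full experiment from that. In your thesis, present any deficit as vulnerability with reduced antioxidant support.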